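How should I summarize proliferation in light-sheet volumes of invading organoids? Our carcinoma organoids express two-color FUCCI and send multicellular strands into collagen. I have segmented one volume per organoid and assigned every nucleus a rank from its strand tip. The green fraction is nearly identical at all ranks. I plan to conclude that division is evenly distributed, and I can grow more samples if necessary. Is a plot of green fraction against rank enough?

Your green channel contains both S and G2 cells. In 3D strands, S cells can concentrate at the rear while G2 cells move forward, and those opposing gradients can add up to a flat line. Leaders could even be dividing most. Red likewise combines G0 with G1. Separate the phases as follows.

1. Prepare cultures with enough free channels, using reporter-free organoids if needed. Identify S by EdU, M by phospho-histone H3, G2 by cytoplasmic cyclin B1 in cells lacking phospho-histone H3, and cycling cells by Ki-67.

2. Graph every fraction by rank, together with G2/S and M/Ki-67. This is the key comparison. If cells stay put and phase lengths are uniform, both ratios are level. An increase toward the tip points to drift. Estimate relative divisions per cell from the raw mitotic fraction.

3. Sort G2 cells by age using EdU exposures between 15 and 120 minutes, fixing at once. Labeled G2 cells have just finished replication and should roughly follow the S distribution. Unlabeled ones are older and should lie farther forward. Late S cells may contaminate the youngest group.

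4. Use the light sheet for time-lapse imaging. Count divisions per cell-hour by position, since slow mitosis also raises mitotic fractions. Align about a hundred tracks backward from division and average signed velocity relative to the advancing tip. Look for forward movement in G2 and almost none before. Single tracks are too noisy, and unsigned speed hides direction.

5. Test whether the movement is sufficient. For each phase, solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with ρ the phase fraction and x the distance from the tip. Obtain diffusivity D and velocity V from tracks, adding negative velocity in G2. Set transitions from phase durations, let mitosis yield two cells, fit cycle entry to the S profile, and compare predicted with observed mitoses.

Reports of this effect are mixed, so treat it as something to test in your organoids.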